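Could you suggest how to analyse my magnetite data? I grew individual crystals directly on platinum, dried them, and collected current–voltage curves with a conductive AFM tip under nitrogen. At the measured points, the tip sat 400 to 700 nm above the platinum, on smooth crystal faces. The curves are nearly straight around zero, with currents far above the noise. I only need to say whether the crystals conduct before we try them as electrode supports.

Most people would begin by fitting the slope of each curve, and that is the right move here.

Such a slope can mislead when the tip is within about 20 nm of a conductive substrate, because leakage can then make an insulating particle appear conductive. Your smallest measured gap is 400 nm, about twenty times that distance, so you do not need a reference series to locate a height cutoff.

Fit G = dI/dV over the same narrow window around zero bias for every sweep. Summarise the repeats for each crystal, then compare those values with the noise recorded with the tip withdrawn. Sweep the bare platinum before and after the session to confirm that the tip works and to see the highest conductance you can measure. The reach of leakage differs among labs, so glance at a withdrawn-tip sweep from your own instrument to confirm that its background is flat.

Where slopes clearly exceed the noise, report that the crystals conduct under these conditions. Keep the claim qualitative, since G includes contact resistance and does not identify the charge carriers.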